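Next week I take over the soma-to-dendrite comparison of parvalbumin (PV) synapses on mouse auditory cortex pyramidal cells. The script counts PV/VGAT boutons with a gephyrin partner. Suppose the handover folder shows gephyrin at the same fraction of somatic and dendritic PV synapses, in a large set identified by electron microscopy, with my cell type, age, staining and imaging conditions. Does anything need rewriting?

Requiring gephyrin distorts a ratio when one compartment loses more than the other. That happens in mouse barrel cortex array tomography, where somata lose as much as a third of their PV synapses and dendrites roughly a tenth.

Here, though, the folder answers that worry. Coverage is equal under my own conditions, among synapses found independently of gephyrin. Whatever causes the misses, both counts get multiplied by the same fraction, which cancels when I divide. I'll run the script unchanged and cite the coverage figures alongside the ratio.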